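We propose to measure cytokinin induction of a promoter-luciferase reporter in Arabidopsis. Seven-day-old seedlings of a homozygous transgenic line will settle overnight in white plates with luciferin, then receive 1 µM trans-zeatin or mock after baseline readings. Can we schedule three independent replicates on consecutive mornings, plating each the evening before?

**Review.** A long wait before stimulation made me pause, because supposedly quiet systems can build up a signal. Even disabled ORAI calcium channels probably admit enough calcium to restock a cell's stores and sustain its spiking.

In freshly transfected suspension protoplasts, overnight background swamps most reporter induction while native genes still respond, hence the practice of adding luciferin at 6 hours and hormone at 7. That timing probably works by catching the cells before newly delivered DNA has produced much enzyme.

Your seedlings, however, have carried the reporter all their lives. Plating starts no such clock, and the restriction does not apply to stable lines. Keep the overnight settling and book the three mornings.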